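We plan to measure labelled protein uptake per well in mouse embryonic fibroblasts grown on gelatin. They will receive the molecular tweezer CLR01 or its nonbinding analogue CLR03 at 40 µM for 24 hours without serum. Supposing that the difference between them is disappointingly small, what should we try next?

The only reference is a disabled copy of the treatment. Such copies can have effects of their own, which cancel part of the difference. Mirror-image glucose, for instance, cannot feed nematodes, yet can reproduce a response to ordinary glucose and so obscure it.

Here, injury from CLR03 could lower the signal alongside true inhibition by CLR01, leading us to discard a working inhibitor. This remains a suspicion in mouse cells, but in serum-free human fibroblasts CLR03 reduces 24-hour viability above 16.7 µM, while CLR01 is tolerated to 50 µM.

Next, therefore, titrate both against vehicle, using MTT and nuclear counts. Repeat the matched comparison where both preserve 90% viability, perhaps at 5 and 15 µM, and assess higher tolerated CLR01 doses against vehicle alone.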